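An inhibitor that acts on two contributors to a measurement reports their combined effect as though it were one. Gadolinium, for example, is used to measure a sodium leak into neurons. It appears also to block an unidentified outward current, so near resting voltage the two partly cancel and the leak is underestimated.

Catalase, used to measure peroxide's share of honey's antibacterial activity, also relieves inhibition by methylglyoxal. Since both substances restrain bacteria, this share is overestimated. The direction depends on what the hidden contributor does.

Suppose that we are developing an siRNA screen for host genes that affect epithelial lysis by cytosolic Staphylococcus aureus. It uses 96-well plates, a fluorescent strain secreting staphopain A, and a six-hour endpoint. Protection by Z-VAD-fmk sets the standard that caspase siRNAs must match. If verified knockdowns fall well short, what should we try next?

The standard assumes that all the drug's benefit comes through its nominal targets. Staphopain A, however, also promotes apoptosis-like death. Like methylglyoxal, and unlike the outward current, it would enlarge the apparent effect if blocked. We might discard a good transfection protocol for missing an unreachable mark.

Z-VAD-fmk inhibits purified staphopain A, so its protection may partly arise on the bacterial side, even with unchanged bacterial counts. The extent within cells is unknown. Before increasing the siRNA, titrate the drug against the enzyme across the screening dose, with vehicle, no-enzyme and E-64 controls. Then measure protection in caspase-knockout cells, and use that as the standard. If knockouts aren't protected, choose another positive control.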